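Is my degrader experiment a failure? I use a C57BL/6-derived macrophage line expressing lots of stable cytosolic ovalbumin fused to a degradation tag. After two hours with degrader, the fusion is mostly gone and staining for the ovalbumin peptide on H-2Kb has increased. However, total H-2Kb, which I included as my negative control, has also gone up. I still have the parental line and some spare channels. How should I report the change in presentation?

Calling this nonspecific upregulation could discard a real effect, and normalizing to H-2Kb would understate it. Class I export can be limited by peptide availability, so destroying abundant ovalbumin can add H-2Kb complexes to the surface.

Repeat with degrader and vehicle in both lines, adding an H-2Db-specific antibody. If H-2Db stays flat and parental cells do not respond, increased peptide supply is supported, though not proven. If parental totals rise, the drug has an antigen-independent effect. Report the epitope signal minus stained parental background, and show both totals alongside it.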